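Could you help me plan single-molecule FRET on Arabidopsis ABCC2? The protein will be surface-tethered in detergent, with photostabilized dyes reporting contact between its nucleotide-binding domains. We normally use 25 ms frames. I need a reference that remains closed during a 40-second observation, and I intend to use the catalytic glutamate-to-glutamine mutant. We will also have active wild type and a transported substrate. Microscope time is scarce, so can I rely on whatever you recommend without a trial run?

You can rely on the logic of the comparison below, but choosing the reference takes a trial. The mutation traps TmrAB, whereas tethered bovine MRP1 in detergent at room temperature stays closed for about 30 seconds whether mutated or not. Vanadate leaves some transporters mostly open. Those facts need no retesting, but they don't predict your plant protein's behavior.

1. Prepare untrapped wild type, the mutant, and wild type with vanadate. Vanadate belongs with active enzyme because it retains ADP after hydrolysis.

2. Keep all ligands in the imaging buffer. For MRP1, 5 mM ATP, 2 mM MgCl2 and 10 µM leukotriene C4 work, with 1 mM orthovanadate in the vanadate sample. Use your own substrate, and confirm in the trial that the conditions suit ABCC2.

3. Record for several times the untrapped closed dwell. At 25 ms frames, expect only a few seconds of signal, in which a cycling molecule can look permanently shut. With 300 ms frames and reduced laser power, expect roughly 100 seconds. The trade-off is dependable: you gain observation time and lose some fast transitions.

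4. Measure irreversible bleaching separately from reversible FRET drops, and correct the dwell times for it. Otherwise dye loss will make closures look too short.

5. Report how many molecules never close, and leave them out of the kinetics.

6. Compare closed occupancy and closed dwell time across all three samples. This matters most, since a protein that keeps opening and promptly reclosing still gives a large closed peak.

Then decide on each candidate. If it is mostly open, drop it. If it is mostly closed but reopens as fast as untrapped wild type, keep it solely for locating the closed FRET peak. Book the main experiment once a candidate clearly outlasts untrapped wild type and stays closed through your 40 seconds.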